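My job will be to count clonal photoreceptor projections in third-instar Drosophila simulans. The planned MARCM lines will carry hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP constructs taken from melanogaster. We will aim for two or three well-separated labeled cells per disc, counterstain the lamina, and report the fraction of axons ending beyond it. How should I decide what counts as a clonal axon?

Overlapping axons would be the usual concern, but so few labeled cells should be easy to resolve.

What bothers me more is relying on an inhibitor to make the background zero. A barrier can be real without being complete, and whatever crosses it gets assigned to the wrong category. Methylating one DNA strand, for example, only partly stops Eco72I from cutting, so cut DNA needn't be unmethylated. Nor need a green fiber be clonal, and with my tiny counts, one extra deep projection would badly inflate the fraction.

I know of a candidate. In melanogaster, Bolwig's nerve, the larval optic nerve, expresses GFP despite Tub-Gal80 and runs through the optic stalk and past the lamina. Since the cause is unknown, I can only suspect the same in simulans. I will first image unshocked larvae carrying all the constructs, looking for one bundle with no cell bodies in the disc. I will exclude that nerve wherever it appears, and count only axons traceable to green disc cells. Preparations without such cells should score zero.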